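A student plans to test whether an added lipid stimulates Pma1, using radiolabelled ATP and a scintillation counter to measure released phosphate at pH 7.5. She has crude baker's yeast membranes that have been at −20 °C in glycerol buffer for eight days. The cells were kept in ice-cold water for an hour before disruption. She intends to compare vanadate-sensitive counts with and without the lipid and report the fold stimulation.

**Question 1. Will her sensitive detector ensure that she measures Pma1?**

No. The history of the membranes matters more than the detector. Glucose starvation leaves only about a fifth of the pump's activity, and frozen storage leaves about half of that, even when glycerol is present. The remainder can disappear into the variation between tubes. Meanwhile, other ATPases that respond to both vanadate and oligomycin keep releasing labelled phosphate. They can account for all the vanadate-sensitive counts, so any stimulation might belong to them.

**Question 2. How should she run the experiment?**

Above all, she should harvest cells without starving them and use the membranes on the day she makes them. She should reserve material for protein determination and gels before freezing any leftovers.

Both with and without lipid, she needs replicate tubes containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Fresh membranes without lipid provide the positive control.

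She can predict the yield from nmol phosphate = specific activity × mg protein × minutes, beginning with 10 µg for 60 minutes at 30 °C. Her calibration should span 0–100 nmol, with several points below 10. After subtracting a membrane-free blank and converting counts to rates, she calculates the following for each condition:

Pma1 = (total rate − rate with vanadate) − (total rate − rate with oligomycin).

Fold stimulation is the corrected rate with lipid divided by the corrected rate without it. The correction is invalid if her strain carries an oligomycin-resistant transporter variant.

**Question 3. Could stored membranes ever serve?**

They could if a pilot shows a corrected signal clearly above replicate scatter. Otherwise she should record Pma1 as undetectable, calculate no ratio and prepare a new batch. Extending the reaction accumulates background too. Evidence on storage is limited, and purified membranes, a −80 °C freezer or a buffer near pH 6 may give considerably more activity. Assaying one batch both fresh and thawed will settle the matter for her conditions.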